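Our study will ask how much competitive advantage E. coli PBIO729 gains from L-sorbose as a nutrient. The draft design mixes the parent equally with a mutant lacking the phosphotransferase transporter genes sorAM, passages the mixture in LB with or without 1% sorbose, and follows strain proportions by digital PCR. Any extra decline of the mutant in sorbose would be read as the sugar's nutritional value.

**Competitor.** We will replace the proposed mutant with an in-frame deletion of the reductase gene sorE. PBIO729 lacking sorAM still grows on 1% sorbose and still benefits from it in broth, so stable proportions could conceal a valuable pathway. I favour uptake by other phosphotransferase systems as the explanation. Deleting sorE eliminates sorbose use and preserves growth on glucose and in LB.

**Qualification.** Parent, mutant and complemented mutant will be grown separately for about 72 hours in minimal medium containing 1% sorbose, glucose or no carbon. The mutant must grow on glucose and do no better on sorbose than without carbon. Complementation must restore growth on sorbose.

Should we add other strains or sugars, their transporter mutants will be assessed individually and retained if they show no use. Where use continues, we will first try removing the earliest pathway-specific enzyme without an evident stand-in, and qualify that mutant afresh.

**Sensitivity.** For each monoculture, we will divide the area under the growth curve in sorbose LB by the area in plain LB. Values clearly exceeding one will indicate use, and values clearly under one will indicate inhibition. Sorbose at 1% inhibits the sorE mutant, which I suspect reflects trapped sugar phosphate. We will therefore screen lower concentrations in case one benefits the parent while leaving the mutant unharmed.

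**Outcome.** For each mixed culture, we will calculate the change in ln(mutant/parent) per passage. The sorbose-dependent effect will be the value with sorbose minus the value without. This subtraction removes a general cost of the deletion, but leaves sensitivity in the estimate, since both sensitivity and nutrition depend on sorbose being present.

**Decision.** If the screen finds a suitable concentration, we will compete the sorE mutant there. Otherwise, we will compete it at 1%, present the monoculture inhibition separately, and report its disadvantage as the joint result of lost nutrition and sorbose sensitivity.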